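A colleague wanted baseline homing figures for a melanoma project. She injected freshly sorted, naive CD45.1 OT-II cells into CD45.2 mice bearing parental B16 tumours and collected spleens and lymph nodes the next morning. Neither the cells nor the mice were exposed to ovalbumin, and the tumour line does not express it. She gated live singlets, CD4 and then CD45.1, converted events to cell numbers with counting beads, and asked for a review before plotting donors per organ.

Her analysis is sound. A CD4 gate becomes misleading when activated donors spend days in tissue containing their antigen, where a sizeable, granzyme-rich CD4-negative population can appear. Donors must then be identified by their congenic marker before being divided by CD4. Here the cells were naive, had no cognate antigen to encounter, and were recovered overnight. The tumour offers them nothing to recognise, so there is no reason to expect that population. She should keep her gates and plot the bead-corrected counts for each organ as planned.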